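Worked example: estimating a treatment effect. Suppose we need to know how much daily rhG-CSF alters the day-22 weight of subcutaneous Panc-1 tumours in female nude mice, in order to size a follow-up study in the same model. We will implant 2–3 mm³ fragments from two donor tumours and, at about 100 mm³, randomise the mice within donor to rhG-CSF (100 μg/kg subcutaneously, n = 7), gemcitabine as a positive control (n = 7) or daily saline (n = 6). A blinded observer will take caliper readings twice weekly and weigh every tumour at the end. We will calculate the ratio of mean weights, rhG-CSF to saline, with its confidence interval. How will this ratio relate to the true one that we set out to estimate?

One possible concern is that any response could be peculiar to Panc-1. That would matter for a claim about pancreatic cancer generally, but the target here is the effect in Panc-1 tumours, and the follow-up uses the same model. The choice of line therefore introduces no bias. Fragments from the two donors might grow differently, but randomising within donor balances this, and the response to treatment is unlikely to differ greatly between donors of one line.

Human G-CSF is active in mice, so it could increase tumour weight partly through myeloid infiltration or vascular changes. Those would be part of the true effect on weight, which is the stated quantity, and blinded weighing measures it directly.

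The substantial limitation is precision. Assuming a rough coefficient of variation of 40%, the standard error of the log ratio is about 0.4 × √(1/7 + 1/6), or 0.22. The 95% interval would then extend by a factor of about 1.6 in either direction. By comparison, the upward bias from dividing by a noisy control mean is only about 3%.

The measured ratio should therefore be an essentially unbiased but imprecise estimate of the true ratio in this model, with a properly calculated interval covering it about 95% of the time. For example, a true ratio of 1.5 would usually yield an estimate between roughly 1.0 and 2.3. The follow-up should be sized using the observed variability and a conservative effect, or the smallest effect worth detecting, since the point estimate alone could easily be too optimistic.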